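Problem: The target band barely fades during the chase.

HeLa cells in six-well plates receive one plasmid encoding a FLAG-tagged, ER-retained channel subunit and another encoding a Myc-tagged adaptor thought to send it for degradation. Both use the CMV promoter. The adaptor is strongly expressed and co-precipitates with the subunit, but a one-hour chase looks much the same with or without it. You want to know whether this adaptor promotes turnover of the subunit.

Possible cause: There may be more subunit than the endogenous ER degradation machinery can process. Adding adaptor will not relieve a shortage of downstream factors.

Remedy:

1. Reclone the subunit behind a moderate promoter, such as SFFV U3. This is the most important change. Leave the adaptor under CMV.
2. Try 50 to 500 ng of subunit plasmid per well, balancing total DNA with empty vector. Simply diluting the CMV construct can leave individual cells overloaded.
3. Run an unrelated FLAG-tagged protein in the same vector. Calculate fraction remaining as (subunit with adaptor / subunit without) divided by the equivalent control ratio.
4. If that fraction drops as expression drops, excess subunit was hiding degradation. Use the lowest reliably measurable dose on the plateau.
5. Now titrate the adaptor, remembering that a large excess can destroy normally resistant proteins.
6. Repeat the chase alongside a known sensitive substrate before reporting resistance.

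Saturation is an inference from one effector and substrate family in HeLa, and these doses are starting points. Keep your original construct if lowering expression leaves the fraction unchanged.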